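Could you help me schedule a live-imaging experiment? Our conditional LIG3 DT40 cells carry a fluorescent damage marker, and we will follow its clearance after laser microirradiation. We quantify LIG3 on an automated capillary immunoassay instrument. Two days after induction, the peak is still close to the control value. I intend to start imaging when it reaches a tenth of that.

Replace the peak threshold with a functional one. Your instrument measures antibody binding, as a western does, and that signal can outlive both LIG3 activity and the health of the culture.

First, sample induced and untreated cells each day to day 5, including day 3.5. Stain some for apoptosis and make dialyzed, high-salt whole-cell extracts from the rest.

Next, give 0.5 to 2 µg of extract an hour at 25°C to join 50 ng of cohesive-ended plasmid in buffer containing ATP and magnesium. Remove protein, resolve the DNA, and calculate products/(products + remaining linear DNA). A dilution series of untreated extract converts this to residual activity. The readout is chiefly LIG3, although your imaged cells can still repair through LIG1 and LIG4.

Then verify the loss. Raising depleted extract from 0.5 to 5 µg should not restore joining, while about 5 ng of purified LIG3 should.

Finally, image when activity is lowest and apoptosis has yet to rise, probably at 72 to 84 hours. Reports are not uniform, so let your own time course settle the booking.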